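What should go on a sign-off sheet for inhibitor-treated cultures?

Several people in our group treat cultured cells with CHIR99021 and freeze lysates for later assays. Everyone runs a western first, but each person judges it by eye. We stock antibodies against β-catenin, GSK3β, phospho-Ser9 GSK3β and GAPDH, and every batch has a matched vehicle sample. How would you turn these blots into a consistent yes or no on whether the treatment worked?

**Best answer:** Base the verdict on a rise in β-catenin with even loading, and print this on the sheet: "Total GSK3β may be lower than vehicle, and this does not fail the batch."

People tend to expect an ATP-competitive drug to leave its target's level untouched. CHIR99021 can lower the protein too, for instance in SH-SY5Y cells at 10 µM for 24 hours. Anyone insisting on matching GSK3β bands risks throwing out good material.

Here is how to build the sheet.

1. Run several independent pilot batches for each cell type, dose and duration, with replicate vehicle samples. If possible, confirm the response through AXIN2 expression or a Wnt reporter.
2. Compare loading using GAPDH or a whole-lane protein stain. GSK3β is unsuitable because treatment can move it.
3. Divide each target band by its lane's loading signal. Divide that result by the corresponding vehicle result, giving individual fold changes for β-catenin, GSK3β and phospho-Ser9.
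4. Put the β-catenin cutoff above the scatter among your vehicle samples. Its accumulation follows from well-understood Wnt biology, but no single number suits every lab.
5. Mark phospho-Ser9 as information only, since inhibition by this drug does not depend on it. Anyone entering a phospho/total ratio must enter both underlying values. A phospho fold change of 1 over a total of 0.5 gives 2, although no phosphorylated protein was gained.
6. Try out the sheet. Confirmed batches should get a yes, and one vehicle sample scored against another should get a no.

If everything in a lane is faint, investigate loading, transfer or sample breakdown before scoring it.

A GSK3β drop that recurs in your pilots is useful corroboration, but don't require one without that validation. Its cause and typical magnitude are unsettled, it may not persist, and it may not apply to short treatments or different inhibitors.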